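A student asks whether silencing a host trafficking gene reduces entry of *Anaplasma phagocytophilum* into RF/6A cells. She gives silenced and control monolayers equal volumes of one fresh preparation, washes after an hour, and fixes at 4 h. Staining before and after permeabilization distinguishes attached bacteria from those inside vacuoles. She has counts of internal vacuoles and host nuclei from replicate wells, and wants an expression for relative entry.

Begin with what determines the count. If E vacuoles form from the inoculum, L have emptied by fixation, and S have been seeded by progeny, the number present is V = E − L + S. No fusion term is needed, because these vacuoles do not merge.

In RF/6A cells, L and S start rising at about 18 h, when exocytosis begins. A culture fixed at 24 to 26 h therefore needs chloramphenicol from 16 h to keep V close to E.

These cultures were fixed at 4 h, some fourteen hours before release could start. Both L and S are zero, so V = E. The ordinary count is the right measure, and no drug or adjustment is called for.

Dividing by the number of host nuclei, N, allows for differences in cell number. The result is:

Relative entry = (V ÷ N in silenced wells) ÷ (V ÷ N in control wells).

She should calculate this ratio for each independent experiment and report its mean and spread. A ratio reliably below one indicates reduced entry.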